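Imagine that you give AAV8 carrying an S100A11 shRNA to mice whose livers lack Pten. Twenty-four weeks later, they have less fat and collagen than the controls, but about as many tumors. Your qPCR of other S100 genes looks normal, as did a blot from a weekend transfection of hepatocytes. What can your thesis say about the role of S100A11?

First, blot those livers for S100A11 and S100A10 with antibodies that tell them apart. Sustained knockdown can lower S100A10 protein, and both your checks would miss it. Losing S100A10 reduces scarring but encourages tumors in fatty liver, so your collagen result may be flattering and your tumor count may hide protection. That remains unproven, so test it.

If the protein is down, knock down S100A10 alone in your model. Labs disagree on whether steatosis improves or worsens, and you need your own answer. Until S100A10 proves intact or is restored, credit the treatment.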